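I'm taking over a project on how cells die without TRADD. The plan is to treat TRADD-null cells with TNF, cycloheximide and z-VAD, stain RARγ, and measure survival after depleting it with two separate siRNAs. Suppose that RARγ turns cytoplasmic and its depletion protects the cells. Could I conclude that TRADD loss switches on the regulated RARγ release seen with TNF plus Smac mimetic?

That would use a protein's importance to explain how it got where it is. Those are separate questions. A death stimulus may release one nuclear protein selectively or several together, and a protein that comes out with the crowd can still do something once it arrives.

Protection would show that RARγ contributes to death, which it does under this cocktail when TRADD is absent. But I'd be overreaching to add a regulated release step. TNF, cycloheximide and z-VAD ordinarily release both RARγ and RARα, through an unexplained process, whereas TNF plus Smac mimetic releases RARγ and leaves RARα behind. Whether losing TRADD changes that pattern is something my single stain couldn't tell me.

To find out, I need both receptors imaged under both cocktails, in the null cells and their parental line, with identical labeling and time points that precede rupture. I'll calculate the cytoplasmic fraction after background subtraction, set it against untreated replicates, and back it up with fractionation. If RARα stays nuclear, I can claim selectivity relative to it and start testing single ingredients. If it moves too, I'll write that RARγ contributes to death but its release isn't specific, and test where it acts separately, by rescue with a cytoplasm-restricted mutant.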